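Two buttons swap their payoffs, and a volunteer keeps pressing the one that used to win. In the work I've been reading, those presses count as exploration, because they select the lower-valued option. Habit fades more slowly than values change, so even late trials make stubborn people look curious.

My other reading concerned dopamine brain scans scored from a set number of the brightest voxels. Template fitting over-enlarges the target region in small-headed people, so only its hottest centre gets counted, and disease can be masked. Each number has a second contributor, unevenly spread among the subjects.

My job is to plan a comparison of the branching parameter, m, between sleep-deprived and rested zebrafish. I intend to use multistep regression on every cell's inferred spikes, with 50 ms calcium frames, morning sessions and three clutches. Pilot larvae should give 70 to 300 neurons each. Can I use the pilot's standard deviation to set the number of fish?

My fish will also differ in a second contributor. Where the volunteers had habit and the patients had head size, I have cell yield. Poorly sampled larvae will tend to read low, so some of the spread will come from recording. If yield happens to differ by treatment, the apparent effect will be wrong too. I could size the whole experiment around an artefact.

I couldn't have deduced the direction from my reading. Multistep regression is known to underestimate m when fixed cells are pooled into slow frames, badly below about 100 in one model. Unlike the scan analysts, I have no formula to undo it.

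So I'll first refit random subsets from each pilot fish and plot m against their size. With treatments hidden, I'll pick a shared count where the curves flatten, provisionally at least 125. Averaging repeated draws there will give one value per fish. I'll calculate sample size from those values, then add enough larvae to cover the fraction that falls short of the count.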